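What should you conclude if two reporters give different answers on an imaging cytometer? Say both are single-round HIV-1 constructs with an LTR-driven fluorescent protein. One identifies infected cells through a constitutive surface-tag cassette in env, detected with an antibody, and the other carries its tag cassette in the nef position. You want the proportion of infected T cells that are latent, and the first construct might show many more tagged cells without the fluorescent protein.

Look at the constructs and their doses before adjusting exposure or thresholds. A cassette between the tat/rev coding exons can deprive a provirus of Tat and Rev. Those cells really are silent, so no imaging setting will correct the count. Reports from different labs are mixed, which makes it necessary to test your own vectors.

Transfect each in parallel with its unmodified parent. Use RT-qPCR to measure total spliced tat/rev, then tat and rev individually, dividing each by gag. Do not substitute a Tat rescue, because extra Tat increases active infection with either cassette position.

Next, account for dose. A more heavily infected well can have a smaller latent fraction, and equal volumes of two stocks rarely infect equally. Image a dilution series of each, and plot the fluorescent share of infected cells against the percentage infected.

If the env-tagged vector makes much less tat/rev RNA than its parent, place its cassette after the second coding exons and assay it again. If its RNA is comparable, keep it and read both curves at the same percentage infected.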